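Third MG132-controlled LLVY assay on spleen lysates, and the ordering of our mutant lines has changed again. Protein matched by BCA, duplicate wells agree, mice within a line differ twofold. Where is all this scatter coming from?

My best bet is variable blood content. Haemoglobin counts as protein in the BCA and absorbs light in the AMC assay, so redder lysates look less active. Agreeing duplicates only vouch for your pipetting. Lyse red cells with ACK, wash, and extract equal numbers of splenocytes.

Next is preparation, since delays and thawing disrupt 26S complexes. Process all lines together, cold, with 2 mM ATP and 5 mM MgCl2, and use single-thaw aliquots. MG132 also inhibits calpains and cathepsins, so use 1 µM epoxomicin to define your background. Finally, spleens really do vary with age, sex and immune status, so use matched littermates and record spleen weights.

To separate these, run your existing lysates on one plate at two dilutions, with free AMC spiked into parallel wells, and blot for a 20S alpha subunit. Poor AMC recovery indicates quenching. If normalising initial rates to 20S removes the scatter, the problem is proteasome content per microgram. If it persists, split one spleen into independent preparations to test handling. Include a pooled reference lysate on future plates.

With twofold variation within lines, a shuffling order may simply mean the lines don't differ much. Treat each mouse as one replicate, allowing roughly eight per line to detect a 40 to 50% difference, and try cultured marrow macrophages if spleen stays noisy.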